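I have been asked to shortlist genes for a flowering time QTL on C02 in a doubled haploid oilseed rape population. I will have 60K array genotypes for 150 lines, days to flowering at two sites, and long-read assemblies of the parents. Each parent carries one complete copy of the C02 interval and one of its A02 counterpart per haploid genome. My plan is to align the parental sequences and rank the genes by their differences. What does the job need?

My first thought is whether there are two alleles to compare. In this crop, a tidy 1:1 SNP does not guarantee that. It can map a trait correctly even where one parent has lost the C segment and carries a second copy of the A homoeologue instead, as is known for one region of C05. The sign would be a run of neighbouring markers failing in that parent and about half the lines. I would then score the run as present or absent and follow up with read depth and junction sequencing.

Here, though, both parents have the whole C02 interval and a single A02 counterpart. Nothing in the interval has been lost or doubled, so there is no replacement to trace, and the ordinary comparison is the right one.

I will apply the usual missing-data filter, take the interval from the flanking markers, and align the two C02 sequences. Then I will list coding and promoter differences, giving priority to likely functional changes in genes connected with flowering. I will start the alignment as planned.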